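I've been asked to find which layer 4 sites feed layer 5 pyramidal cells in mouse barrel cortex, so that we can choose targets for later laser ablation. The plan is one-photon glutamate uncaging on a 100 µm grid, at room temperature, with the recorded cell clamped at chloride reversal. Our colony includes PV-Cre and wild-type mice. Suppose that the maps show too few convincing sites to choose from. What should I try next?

My instinct would be more laser power, but the flash doesn't choose among the cells beneath it. When one stimulus reaches both a target and something quicker that restrains it, part of the response can be cancelled before it starts. A stronger stimulus feeds both sides.

Here the quicker party is the parvalbumin (PV) interneuron. These cells spike first and probably keep some layer 4 excitatory cells below threshold. My holding potential hides inhibitory current in the recorded cell, but can't restore a spike that never happened upstream. Layer 4 seems to lose a larger fraction of its input than layers 2/3 do, so I could pass over useful targets. A GABA-A blocker would just give me epileptiform activity.

The next attempt should therefore silence PV cells briefly to uncover the hidden input. I'll inject Cre-dependent eNpHR3.0 halorhodopsin virus into PV-Cre mice 2–4 weeks ahead and confirm that expression covers the grid. Full-field 593 nm light will run from 7 ms before each flash until 60 ms after, bright enough to abolish evoked spikes in cell-attached recordings from labeled PV cells. I'll map each neuron with and without it, and choose targets from the silenced map, treating any remaining blank sites as unproven.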